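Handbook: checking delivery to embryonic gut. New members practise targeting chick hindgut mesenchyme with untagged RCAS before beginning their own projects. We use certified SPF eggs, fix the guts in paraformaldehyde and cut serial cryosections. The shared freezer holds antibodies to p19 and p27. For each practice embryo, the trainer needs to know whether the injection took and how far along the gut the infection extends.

Judge delivery by the vector's subgroup-specific envelope protein, gp85. SPF embryos commonly make endogenous p19 and p27 together, in patches resembling infected clones. Flockmates differ, so blank controls cannot validate another embryo's Gag staining.

1. Look up the vector's subgroup. Common vectors are A–D and the endogenous loci are E, so envelope separates them unless your vector is also E.
2. Incubate sections overnight at 4°C with matching chicken antiserum, starting at 1:5000 for anti-A. Detect with fluorescent anti-chicken IgY.
3. Titrate on known infected and uninjected tissue, because support for anti-A is thin and unpublished. Uninjected Gag-positive tissue is the best control and should be envelope-negative. Include secondary-only slides to reveal the embryo's own IgY.
4. If no antiserum works, use in situ hybridization against subgroup-specific gp85 regions. Future constructs can carry a tag or reporter, provided the insert stays below about 2.5 kb.
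5. Map infection from envelope, tag or reporter. Check transgene expression separately, since envelope does not prove it.
6. Screen the egg supply by staining about every fifth section of uninjected guts for Gag. Existing evidence concerns White Leghorn heads, so the rate in gut is unknown. Genomic PCR cannot substitute, because nearly all embryos carry the p27 region.
7. Sample enough embryos. At prevalence p, examining n misses the problem with probability (1−p)^n. If a third are positive, four embryos miss it 20% of the time and eight miss it 4%. Rescreen periodically, as flocks turn over every 30–40 weeks.
8. To check for viral particles, run RT-PCR on centrifuged, DNase-treated amniotic fluid with infected and no-reverse-transcriptase controls. A negative result does not exclude tissue Gag, which can be made without releasing virus.

Reserve Gag-based scoring for the rare lines that lack these loci.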